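An instrument can't tell apart two substances that answer at the same wavelength. That's what I take from my reading on S-nitrosoglutathione, whose decay is tracked by ultraviolet absorbance. Given a thiol and enough selenite, it vanishes quickly, but by-products build up an absorbance of their own. The resulting plateau imitates an unfinished reaction.

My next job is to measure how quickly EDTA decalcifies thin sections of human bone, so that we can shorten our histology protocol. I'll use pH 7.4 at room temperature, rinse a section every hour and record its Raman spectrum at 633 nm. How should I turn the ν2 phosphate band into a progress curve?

This is another disappearance measured amid things that stay behind, and anything that overlaps will look like unfinished business. For by-products, read bone matrix. A plain integral would level off above zero, and I'd prescribe needless soaking. I can't just use the falling phase, either, because the matrix contributes from the start.

So I need to separate its shoulder, known to lie at about 380–410 cm⁻¹. Putting a baseline anchor there would remove true phosphate, so mine go near 370–378 and 495–505. I'll fit 375–500 cm⁻¹ with an organic Gaussian near 392 and four non-negative phosphate Gaussians, kept too narrow to swallow the shoulder. Only those four areas go into each hourly point.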